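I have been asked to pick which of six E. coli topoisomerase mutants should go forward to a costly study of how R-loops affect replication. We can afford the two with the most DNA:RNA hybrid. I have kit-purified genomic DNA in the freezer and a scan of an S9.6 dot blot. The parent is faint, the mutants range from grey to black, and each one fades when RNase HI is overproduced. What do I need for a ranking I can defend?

S9.6 also binds double-stranded RNA, which can come through the kit because RNase A prefers single strands. That RNA may build up where R-loops do and decline with extra RNase HI. So the fading settles nothing, and by choosing the blackest spots I might just choose the most contaminated preparations.

I need a new blot. From each preparation I will set up two 300 ng aliquots in RNase III buffer, each with 2 units of RNase III to destroy duplex RNA. Only one also gets RNase H. After three hours at 37°C, I will extract with phenol/chloroform, precipitate with ethanol and spot half of each on one membrane.

My ranking score is the RNase III spot minus its doubly digested partner. The parent cannot serve as everyone's background, since carryover varies by strain. If a partner spot is not almost blank, I will digest longer and keep any residue out of the score.

The scores will be only semiquantitative, so I should call close ones a tie before we commit the money.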